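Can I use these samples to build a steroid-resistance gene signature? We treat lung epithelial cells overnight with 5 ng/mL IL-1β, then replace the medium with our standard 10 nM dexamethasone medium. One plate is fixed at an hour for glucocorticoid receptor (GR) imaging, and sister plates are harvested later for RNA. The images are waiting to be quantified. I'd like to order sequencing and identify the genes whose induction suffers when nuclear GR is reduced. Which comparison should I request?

**Accepted answer:** Hold the order until you quantify those images, because your cells may have no nuclear GR deficit. Replacing the medium removes IL-1β, and inhibition appears to require both the overnight exposure and cytokine during the challenge. Sequencing could still find plenty of differences left by inflammation, which you would then wrongly attribute to reduced nuclear GR. Overnight receptor depletion is too modest to rely on.

1. List the contents of both media, and do the same for whichever protocol inspired yours. Check whether its "sustained" treatment continued alongside the steroid.

2. Predict from the schedule you actually used. At one hour, expect roughly 100% of the steroid-only nuclear signal after washout, versus about 70% with continuous exposure. The main fix is to add 5 ng/mL IL-1β again with dexamethasone.

3. Prepare matched imaging and RNA plates with four steroid-treated arms: no cytokine, pretreatment only, co-treatment only and continuous. Change all media identically. Include vehicle and cytokine-only controls so you can distinguish altered induction from altered baseline expression.

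4. Express the imaging as 100 × nuclear intensity / steroid-only nuclear intensity. Over independent experiments, calculate (continuous − pretreatment only) − (co-treatment only − steroid only). Negative values indicate more than additive inhibition.

5. Report nuclear and cytoplasmic signals separately, and measure total GR. Both receptor loss and altered transport may contribute.

6. If you want a signature of lasting resistance, first vary the delay between washout and challenge, keeping continuous exposure as the positive control.

Confirm any deficit by fractionation and immunoblotting, cytokine titration, and reversal with IL-1 receptor antagonist at 1 µg/mL. Then run qPCR on several targets. FKBP51, TTP and IRF8 are likely to be sensitive, whereas GILZ and DUSP1 may be spared. If that holds, sequence to compare steroid induction with and without continuous IL-1β.

These expectations come from limited imaging in one line. Small deficits or transcriptional effects could outlast washout, so keep that arm for comparison.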